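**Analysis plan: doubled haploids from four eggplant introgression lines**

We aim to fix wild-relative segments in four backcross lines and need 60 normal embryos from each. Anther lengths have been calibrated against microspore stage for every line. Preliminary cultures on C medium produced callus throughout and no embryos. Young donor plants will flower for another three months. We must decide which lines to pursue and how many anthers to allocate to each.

No line will be classed as unresponsive, or scaled up, on the preliminary results. Induction medium can determine whether staged anthers produce callus or embryos, so we will first test a second medium.

Each line will contribute three replicates of 15 anthers to C medium and three to an auxin-free medium of 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Staging and incubation will be identical. Evidence for the alternative comes from a single family, so we will judge each line individually.

The primary outcome will be normal embryos per plated anther, assessed at one and two months, excluding abnormal and albino structures. Callus will be reported separately, omitting filament callus. Any difference will be attributed to the whole formulation.

Production will use each line's better medium, with anther number equal to 60 divided by its yield. A yield of 0.3, for example, would require 200 anthers. Regenerants will undergo flow cytometry and genotyping at donor-heterozygous markers, with doubled haploids expected to retain under about 5% heterozygosity.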